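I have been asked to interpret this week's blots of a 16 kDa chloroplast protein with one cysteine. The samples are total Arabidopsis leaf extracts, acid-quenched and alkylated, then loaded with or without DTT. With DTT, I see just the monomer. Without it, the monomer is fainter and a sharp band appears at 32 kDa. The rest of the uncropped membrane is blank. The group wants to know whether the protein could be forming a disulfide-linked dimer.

Is there a reason to distrust the usual reading? I would hesitate over an extra band around 50–55 kDa, because the plentiful large subunit of Rubisco can pick up more stray antibody signal when reductant is left out. Mine is at 32 kDa, well clear of that region, so that explanation does not apply. The band is reducible, appears at the monomer's expense and has twice its mass. I will report a disulfide-linked species consistent with a homodimer, then follow up as usual with the cysteine-to-serine variant, which should not form it.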